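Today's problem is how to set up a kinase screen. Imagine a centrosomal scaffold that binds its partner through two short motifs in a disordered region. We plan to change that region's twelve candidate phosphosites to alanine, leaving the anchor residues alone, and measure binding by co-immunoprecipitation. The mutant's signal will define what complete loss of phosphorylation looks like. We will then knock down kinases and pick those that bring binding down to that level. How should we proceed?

Your whole screen rests on that benchmark, so establish what it measures. Partners can hold more than the anchor. In human 53BP1, alanine five residues upstream of one anchor modestly reduces DYNLL1 binding and adds to the loss from a mutation in the second anchor. It probably weakens the site directly. If our scaffold does likewise, we could be hunting for a kinase to explain damage we introduced.

So draw each motif's predicted footprint, the full stretch the partner holds. Mutate the sites inside singly and together, and include the parent and an anchor-disabled control. Measure everything with and without phosphatase, confirming that dephosphorylation is complete.

Does a mutant still bind less than the treated parent? Then the residue itself matters. Does the parent fall to the mutant's level while the mutant stays put? Then phosphate there probably matters.

If a flanking change weakens binding, first try a multi-site mutant that spares whole footprints, and confirm normal binding. It won't report on the retained sites. Launch the binding screen only if removing phosphate lowers the parent's binding, and take your benchmark from that drop.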